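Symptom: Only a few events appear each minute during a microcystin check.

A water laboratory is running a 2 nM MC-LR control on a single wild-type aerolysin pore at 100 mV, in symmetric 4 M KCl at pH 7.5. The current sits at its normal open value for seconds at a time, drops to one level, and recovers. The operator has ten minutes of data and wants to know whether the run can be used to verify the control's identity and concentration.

The pore is open between events, and every blockade clears from a single level. At 2 nM, that indicates infrequent arrivals, so keep recording.

Low counts have a different meaning when aerolysin is overloaded. It captures microcystins efficiently and releases them slowly, and an excess causes two-level blockades that often stick. This is why standards are kept near 50 nM for MC-LR and at or below 25 nM for MC-LY and MC-LW, with about 160 mV for hydrophobic congeners. This control is far more dilute and shows no sticking, so neither dilution nor a voltage change is needed.

1. Continue at 100 mV until you have over 500 events, drawing on at least three pores. Rates well under one per second are usable, although collection may take an hour or more.

2. Let the event finder accept dwell times up to 10 seconds, so that long events are retained.

3. Convert each event to percent blockade with 100 × (I₀ − I)/I₀, where I₀ is the open current and I is the blocked current. The population should fall within 40–60%.

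4. Fit a Gaussian to the blockades and an exponential to the dwell times. Match the blockade peak to an MC-LR standard at the same voltage, since dwell times overlap among congeners.

5. Fit an exponential to the intervals between events. The reciprocal of its time constant is the event frequency.

6. Compare that frequency with a blank, then read the concentration from an MC-LR calibration made in the same salt at the same voltage. The blank matters because this control is close to the roughly 1 nM level detectable under these conditions.

7. Once counting is finished, confirm identity by spiking with MC-LR, keeping the total within 50 nM. The existing peak should grow.

Accept the control if it meets the laboratory's usual tolerance.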